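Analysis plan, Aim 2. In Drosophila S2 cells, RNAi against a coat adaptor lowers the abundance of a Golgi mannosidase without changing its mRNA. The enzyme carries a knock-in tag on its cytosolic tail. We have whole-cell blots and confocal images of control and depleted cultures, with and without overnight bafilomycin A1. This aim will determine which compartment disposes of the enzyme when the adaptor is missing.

The primary analysis will use lysosomes from cultures never exposed to bafilomycin. Prolonged treatment appears to block Golgi exit, so the existing images may show rescued enzyme upstream of its usual destination.

Control and depleted cultures will each be divided between no treatment and 24 hours of E64d, leupeptin and pepstatin A. Both arms are required because digestion can leave too little enzyme to reveal delivery. We will isolate lysosomes magnetically after dextran-magnetite loading, check for Golgi and endoplasmic reticulum contamination, and blot for the tag. Long exposures will include the smallest fragments, since staining can miss digested protein.

Each band will be divided by a lysosomal membrane marker, and depleted cultures will be compared with controls within each arm. Delivery will be supported by excess enzyme accompanied by fragments, or by an excess that emerges with protease inhibitors. If neither appears, we will report the result as inconclusive.

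The exit block is inferred from localization and may differ in fly cells. We will assess it by comparing staining after bafilomycin with staining after protease inhibitors.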